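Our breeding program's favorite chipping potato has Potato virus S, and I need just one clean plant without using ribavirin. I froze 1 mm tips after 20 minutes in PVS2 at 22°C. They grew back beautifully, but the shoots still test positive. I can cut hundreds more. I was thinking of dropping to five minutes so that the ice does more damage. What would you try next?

Virus S tends to persist until PVS2 exposure is so long that barely any frozen tips regrow. Five minutes would probably just give you fewer infected shoots, as would an hour. Go much longer: compare 120, 135 and 150 minutes, and adopt whichever leaves around 3–5% making proper shoots. Keep the liquid nitrogen step, because soaking alone won't clear it. Then process 250 or so tips, expecting only a handful of plants, some still infected. This rests on few observations, so confirm by RT-qPCR at three months and after three more in the greenhouse.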